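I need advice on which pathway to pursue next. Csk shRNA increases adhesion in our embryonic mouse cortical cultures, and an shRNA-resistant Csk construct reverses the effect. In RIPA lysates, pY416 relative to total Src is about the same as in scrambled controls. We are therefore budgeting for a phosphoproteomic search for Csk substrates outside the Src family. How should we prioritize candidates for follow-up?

Keep Src and Fyn at the top, because your blot has not excluded them. Losing Csk should chiefly release kinase at the plasma membrane. RIPA lysates blend that pool with internal Fyn, which probably changes little and can hide the increase.

Before paying for the screen, treat fresh, intact culture pairs with sulfo-NHS-biotin (0.5 mg/mL, 30 minutes, 4°C), then quench with glycine. Replace RIPA with SDS-free 1% Triton X-100 buffer containing protease and phosphatase inhibitors, so the kinases remain bound to tagged surface proteins. Retain an input sample and collect the complexes on streptavidin beads. Blot both together, divide captured pY416 by input pY416, and ask whether the knockdown-to-control ratio of that value exceeds one across preparations.

If captured signal climbs while input holds steady, next test whether reducing Src or Fyn activity reverses the adhesion phenotype. If neither changes, a broader search becomes more attractive. Even then, remember that this assay rests on limited evidence and sees only kinase that stays attached during washing.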